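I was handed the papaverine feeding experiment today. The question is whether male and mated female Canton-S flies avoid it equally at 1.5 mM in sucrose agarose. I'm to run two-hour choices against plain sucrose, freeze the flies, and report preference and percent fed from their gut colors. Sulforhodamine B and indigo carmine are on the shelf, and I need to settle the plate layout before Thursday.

My habit is to reverse the dyes on alternate plates, but indigo carmine can gradually lose visibility in papaverine food. I would miss blue meals, call mixed feeders red, and end up with too much avoidance and too few feeders.

So papaverine gets sulforhodamine B, 0.5 mg/mL, on every test plate, and plain sucrose gets indigo carmine, 0.25 mg/mL. Only the positions will alternate. That leaves dye preference uncanceled, so each sex also needs plates of red sucrose versus blue sucrose.

The fading is just a qualitative observation, and I have no number to correct by. I'll look for myself at both dyes with and without 1.5 mM drug, fresh and after storage plus feeding time. I'll also dissect flies fed each food alone. If their guts are pale while the food holds its color, they may simply have eaten little.

My index will be (red − blue)/(red + blue + purple), negative for avoidance. I'll list colored over total separately and require 50% per plate.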